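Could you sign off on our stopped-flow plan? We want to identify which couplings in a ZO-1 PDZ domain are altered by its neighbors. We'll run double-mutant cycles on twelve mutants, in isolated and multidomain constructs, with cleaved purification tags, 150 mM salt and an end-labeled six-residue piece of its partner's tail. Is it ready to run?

Your conclusion concerns the protein, but you will view it through a single trimmed ligand. Couplings arise from both partners and anything attached to them, so holding the ligand constant doesn't make the comparison independent of it.

You could end up exaggerating what ZO-1's neighboring domains do. Strong couplings seen with a minimal labeled peptide can disappear with a longer one that binds about equally well. Nobody knows why, and for your domain this is only a suspicion.

Order a natively extended fifteen-residue peptide and its matching mutant now. Run both lengths against both constructs, at minimum for every cycle you will interpret and some near-zero controls. Subtract isolated from multidomain couplings for each length, propagating errors, and attribute a difference to the neighbors across these ligands only if it persists with both.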